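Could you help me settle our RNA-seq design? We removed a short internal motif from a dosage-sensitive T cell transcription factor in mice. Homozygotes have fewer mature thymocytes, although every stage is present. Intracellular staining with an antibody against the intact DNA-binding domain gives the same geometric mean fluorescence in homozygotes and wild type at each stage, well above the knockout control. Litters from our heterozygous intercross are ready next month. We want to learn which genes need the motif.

Compare homozygotes directly with their wild-type littermates, sorting the same thymocyte stage from each. Your existing cross supplies the animals you need.

That comparison can mislead when a deletion raises the factor's abundance, for instance by weakening repression of its own gene. Two or three times as much impaired protein can hide part of a defect, and mice carrying the deletion over a null allele are then needed to approach normal dosage. Your staining recognizes a retained region and shows equal protein at matched stages, so there is no excess to correct.

Sort the stage just before cell numbers fall, using markers that do not depend on the factor. Collect several mice per genotype, balance age and sex, and spread both genotypes across sorting days and library batches. Treat each mouse as one replicate.

Confirm from global expression that the sorted populations occupy the same stage. Then test for differential expression, accounting for batch and controlling the false discovery rate. Report the changes as the effect of losing the motif at normal protein abundance.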